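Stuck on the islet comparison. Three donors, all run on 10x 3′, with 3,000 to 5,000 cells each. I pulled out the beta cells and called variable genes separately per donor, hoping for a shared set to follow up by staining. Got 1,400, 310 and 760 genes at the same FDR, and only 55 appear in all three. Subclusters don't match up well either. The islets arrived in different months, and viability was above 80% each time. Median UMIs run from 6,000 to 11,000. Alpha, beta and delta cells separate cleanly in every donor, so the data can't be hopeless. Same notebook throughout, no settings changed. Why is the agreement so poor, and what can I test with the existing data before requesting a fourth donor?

The poor agreement probably comes mostly from comparing FDR cutoffs. Power to call a gene variable depends on depth and beta cell number, so identical settings give very different lists, and your overlap can never exceed the shortest, 310. Variation within one cell type is also weak, leaving many genes near the threshold.

I'd test these in order:

- Equalise power by downsampling to the same beta cell number and UMI depth. Rank genes by Pearson residual variance and compare the top 500. Then split each donor randomly in half and compare halves within and between donors. Poor agreement within a donor means noise, while good agreement only within donors means a donor or prep effect.
- See whether the notebook fits a noise curve per donor. Fitting to genes absorbs biological variation, and ERCC spike-ins can be noisier than endogenous genes, so either can raise each donor's baseline differently. Drop any spike-ins and retest against Poisson counts simulated from each cell's total and each gene's pooled fraction. Droplet noise may not be Poisson in every setup, so check that weakly expressed genes sit near the simulated variance.
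- Check for handling stress, which good viability doesn't exclude. Score FOS, JUN and heat shock genes, plus hypoxia and ER stress, against cold ischaemia and culture times. Rerun without the acute response genes, but remember that ER stress can be real beta cell biology.
- Look for GCG, SST or PRSS1 in the lists, which suggests ambient RNA or doublets even when cell types separate cleanly. Run SoupX and scDblFinder per donor, then reselect.
- Look for shared gradients by running consensus NMF per donor and matching the programmes. Clustering can cut the same continuum in different places, which would explain your mismatched subclusters.

Whatever remains may be true donor variation, although donor and processing month are confounded, so these data can't separate them.

Your 55 genes are far more than chance would typically give and are a reasonable starting point. For staining, favour those that survive cleanup, are well expressed, mark a similar subset in each donor and have a validated antibody. Check them in public HPAP data, then co-stain with insulin on pancreas sections, which avoids isolation artefacts.

I'd hold off on the fourth donor until you have a shortlist to validate, since another list can only shrink a strict intersection.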